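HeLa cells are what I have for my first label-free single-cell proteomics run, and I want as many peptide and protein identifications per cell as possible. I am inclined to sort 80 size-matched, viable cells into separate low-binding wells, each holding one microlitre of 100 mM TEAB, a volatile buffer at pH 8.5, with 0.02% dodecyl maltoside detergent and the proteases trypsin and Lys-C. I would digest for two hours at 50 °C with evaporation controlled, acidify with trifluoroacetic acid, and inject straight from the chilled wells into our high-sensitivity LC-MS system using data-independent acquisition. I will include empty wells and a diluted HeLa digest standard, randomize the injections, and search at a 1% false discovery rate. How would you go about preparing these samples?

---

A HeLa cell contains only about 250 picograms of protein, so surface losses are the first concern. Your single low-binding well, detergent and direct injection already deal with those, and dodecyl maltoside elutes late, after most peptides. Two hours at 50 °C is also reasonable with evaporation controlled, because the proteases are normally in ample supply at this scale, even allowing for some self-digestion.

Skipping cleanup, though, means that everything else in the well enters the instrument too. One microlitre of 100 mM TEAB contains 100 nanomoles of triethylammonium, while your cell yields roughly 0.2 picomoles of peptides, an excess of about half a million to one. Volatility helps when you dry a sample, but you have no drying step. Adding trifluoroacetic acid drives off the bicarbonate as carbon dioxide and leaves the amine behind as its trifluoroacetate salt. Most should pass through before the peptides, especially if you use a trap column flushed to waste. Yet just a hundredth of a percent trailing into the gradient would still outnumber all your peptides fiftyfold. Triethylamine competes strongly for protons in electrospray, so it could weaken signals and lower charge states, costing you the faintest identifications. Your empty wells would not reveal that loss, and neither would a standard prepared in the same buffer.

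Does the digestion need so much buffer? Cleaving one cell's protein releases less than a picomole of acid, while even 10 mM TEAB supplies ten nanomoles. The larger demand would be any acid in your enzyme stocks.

So there is room to lower the buffer, though I have no evidence that it trails on your column. Your aim also makes me ask which peptides would be missed even with perfect ionization. With no reducing agent at pH 8.5, those containing cysteine may end up linked by disulfides, at masses the search does not expect. DTT would keep them free during digestion, and your chilled, acidified wells should then slow reoxidation enough to make capping unnecessary.

That chemistry makes recovery plausible without guaranteeing higher totals. The rest comes from limited experimental evidence: peptide counts often rise, protein counts rise less, and laboratories disagree about how dependable the effect is.

Prepare the cells in your mix plus fresh 1 mM DTT, digest, acidify to about pH 2 without alkylating, and remove fixed carbamidomethylation from the search. I expect a modest benefit, which you should verify against some DTT-free cells on the same plate, searched independently. Reduce the TEAB only if your standard performs worse in it than in clean solvent.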